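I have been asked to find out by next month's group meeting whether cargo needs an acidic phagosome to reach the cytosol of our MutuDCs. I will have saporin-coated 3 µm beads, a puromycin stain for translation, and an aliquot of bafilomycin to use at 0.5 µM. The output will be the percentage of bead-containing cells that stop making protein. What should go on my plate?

Bafilomycin alone won't do. In this line it can leave a little acidification while escape continues, whereas ammonium chloride wipes out the readout. Not every lab sees this, so I'll test ours with both drugs and vehicle, following pHrodo beads against standards clamped at neutral and pH 6.5.

I'll start with the lowest ammonium chloride dose that flattens the signal, confirming that cargo release and the reporter still work. A block wouldn't prove an acid trigger, since swelling or altered trafficking might be responsible. I'll say "pH-independent" only if escape survives verified neutrality.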